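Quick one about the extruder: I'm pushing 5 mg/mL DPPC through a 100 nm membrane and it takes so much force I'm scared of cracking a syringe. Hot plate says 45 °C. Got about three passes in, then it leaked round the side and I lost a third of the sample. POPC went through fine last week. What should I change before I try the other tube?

Turn up the heat, because your DPPC is almost certainly too cold. Its transition is at 41 °C, and with the plate at 45 °C the membrane and syringes can easily be below that. Gel-phase lipid clogs the pores, and the pressure then forces sample past the seals. POPC is fluid at room temperature, which is why it behaved.

For the other tube:

- Rebuild the extruder with a fresh membrane and filter supports, since the old ones may be clogged or torn. Check the O-rings for nicks and the syringes for cracks.
- Bring the block to 55 to 60 °C, measured with a thermometer in the block itself, and give the assembled extruder and syringes 10 to 15 minutes to warm up.
- Pass warm buffer through first. This checks for leaks and fills the dead volume before you risk any lipid.
- Hold the lipid at about 60 °C for 30 minutes, vortexing occasionally, until no flakes remain. After loading, wait another 5 to 10 minutes, as it cools quickly during transfer.
- Push slowly and steadily for 11 to 21 passes, ending in the opposite syringe. It should get easier within the first few, so stop if you have to lean on it.

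If the buffer alone leaks or is hard to push, look for a creased membrane, a loose fitting or a blocked needle. If only the lipid resists, give it five freeze-thaw cycles, thawing at 60 °C, and take it through a 400 or 200 nm membrane first. Your 5 mg/mL is a normal concentration, so dilute only as a last resort.

The remains of the first sample are probably fine to reheat and extrude, though I wouldn't reuse anything that leaked out. Empty and rinse the extruder while it is still warm, and use the vesicles within a day or so if you can, because DPPC tends to aggregate once it cools.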